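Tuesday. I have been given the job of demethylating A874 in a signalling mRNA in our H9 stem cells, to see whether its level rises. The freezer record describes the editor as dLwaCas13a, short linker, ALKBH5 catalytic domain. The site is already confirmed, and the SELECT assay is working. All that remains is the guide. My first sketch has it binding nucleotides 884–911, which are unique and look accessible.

That sketch misses the adenosine, so I need to move it. Keeping the base unpaired would suit ALKBH5's usual preference, but this particular fusion appears to need the guide across the site. Even near misses can be inactive, and distances from dCas13b editors are no help.

I'll reverse-complement 860–887, plus 855–882 as an alternative, after checking both for uniqueness. Each spans A874. The old sketch becomes my probable negative control. Since the rule has only narrow support, I'll compare all three by SELECT and continue with the best.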